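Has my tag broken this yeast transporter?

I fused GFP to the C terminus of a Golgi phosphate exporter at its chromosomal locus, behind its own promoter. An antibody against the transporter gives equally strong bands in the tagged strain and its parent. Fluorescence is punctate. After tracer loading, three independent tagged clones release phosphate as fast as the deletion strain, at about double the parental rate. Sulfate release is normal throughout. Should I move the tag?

Yes, move it. The straightforward reading is that this fusion does not do the transporter's job.

High release would be ambiguous if you had strongly overproduced the protein. A working Golgi exporter can then mimic a deletion, probably because a small amount reaches the plasma membrane and passes phosphate straight into the medium. Your fusion, however, is expressed from its own locus, and the blot shows a parental amount of protein. There is no surplus to invoke, and you have already made the comparison at the level where it is informative. Agreement among three clones makes a stray mutation unlikely, while normal sulfate release argues against leaky cells.

Try GFP at the N terminus, a longer flexible linker, or a small epitope, keeping the endogenous promoter in each case. Repeat the blot, then assay the new strains alongside the parent and the deletion. For each, divide the counts in the medium by the total in medium and cells, and keep a version that matches the parent.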